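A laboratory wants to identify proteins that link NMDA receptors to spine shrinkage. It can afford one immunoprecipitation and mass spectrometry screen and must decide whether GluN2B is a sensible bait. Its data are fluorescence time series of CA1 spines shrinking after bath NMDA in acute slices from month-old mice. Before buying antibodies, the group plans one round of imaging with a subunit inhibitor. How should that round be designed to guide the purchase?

The choice of bait depends on whether the inhibitor interrupts the events that produce the images, so work backward from the signal.

A spine's integrated fluorescence is roughly proportional to its volume. Volume falls when agonist binds the receptor and triggers signaling through the GluN2B tail. Ion flow is unnecessary, which is why pore block spares shrinkage.

It follows that lowering current is an inadequate test. Ro 25-6981, the customary choice, binds the amino-terminal domain and can remove about half the synaptic NMDA response while spines shrink normally. The laboratory would discard a good bait. The inhibitor must prevent agonist binding, and conantokin-G does so by competing at the GluN2B glutamate site.

1. The competitor must be in place when agonist arrives. Preincubate slices for 40 minutes in 2 µM conantokin-G or vehicle, and continue treatment throughout.
2. Each spine needs its own reference. Follow about 15 spines on several dendritic segments, taking stacks every 4 minutes for a 30-minute baseline.
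3. Apply 20 µM NMDA for 3 minutes and image for another hour.
4. Subtract background from integrated spine fluorescence and correct for overall brightness changes to obtain F. With F₀ as its baseline mean, fractional volume loss is 1 − F/F₀.
5. Expect controls to lose only about a seventh of their volume. Drift could mimic that, so reject experiments whose fitted baseline moves more than 7%.
6. Compare animal means at 50–60 minutes, starting with eight or nine mice per group and adjusting for pilot variance.

If most shrinkage disappears, GluN2B is a reasonable bait. If it persists, first check that the peptide inhibits NMDA field potentials by roughly two-thirds in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin.

The peptide also inhibits mixed GluN2A/GluN2B receptors, and its selectivity is only partly known, so genetic confirmation would make the investment safer.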